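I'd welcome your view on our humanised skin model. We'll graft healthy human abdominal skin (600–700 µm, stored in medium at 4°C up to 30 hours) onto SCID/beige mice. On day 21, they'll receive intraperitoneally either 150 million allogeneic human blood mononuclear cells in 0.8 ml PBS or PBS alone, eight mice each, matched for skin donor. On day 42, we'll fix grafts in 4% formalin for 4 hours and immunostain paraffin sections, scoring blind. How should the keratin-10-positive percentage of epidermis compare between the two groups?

Let's start with healthy epidermis, where keratin 10 marks nearly all the living layers above the basal cells. SCID/beige mice allow the injected human T cells to persist, and three weeks gives them time to reach the graft and react to its foreign HLA. The resulting inflammation pushes keratinocytes towards proliferation and keratins 6 and 16, at the expense of keratin 10.

Now suppose we got the wrong answer, and work backwards. Could grafting itself have suppressed keratin 10? Wounding does that, but both groups share the surgery and skin donors, so it can't by itself create a difference. To hide one, it would have to keep keratin 10 very low for six weeks. By then, healed grafts should have largely normal differentiation, and our PBS sections would show us if they didn't.

What the PBS group can't reveal is failed immune engraftment, which would leave both groups looking healthy. With 150 million cells and a graft that has had three weeks to vascularise, we might get an occasional weak responder, but failure across the group is unlikely. Human CD3 staining on an adjacent section would help explain any such animal.

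So we expect a lower keratin-10-positive percentage of epidermis in the mice given mononuclear cells. PBS grafts should show a nearly continuous suprabasal band, while inflamed grafts should be thicker, with patchy staining or staining that begins higher up. We can reasonably attribute that difference to the injected cells.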